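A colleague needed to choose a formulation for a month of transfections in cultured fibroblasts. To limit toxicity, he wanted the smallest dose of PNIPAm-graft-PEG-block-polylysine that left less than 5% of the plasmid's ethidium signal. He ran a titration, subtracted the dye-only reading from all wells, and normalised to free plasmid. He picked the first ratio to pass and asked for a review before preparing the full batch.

Hold the batch, because this dose may be too low. The copolymer alone can suppress ethidium fluorescence by something like 25%, which, with a high background, hides more than the entire 5% allowance. That estimate is preliminary, so measure the effect. Rerun the titration with an identically handled, plasmid-free polymer-plus-dye blank for every dose. Calculate 100 × (sample − matched blank)/(free plasmid − dye alone), and choose the lowest dose that still falls below 5%. Even a formulation that reads level with dye alone may fail once its own background is used.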